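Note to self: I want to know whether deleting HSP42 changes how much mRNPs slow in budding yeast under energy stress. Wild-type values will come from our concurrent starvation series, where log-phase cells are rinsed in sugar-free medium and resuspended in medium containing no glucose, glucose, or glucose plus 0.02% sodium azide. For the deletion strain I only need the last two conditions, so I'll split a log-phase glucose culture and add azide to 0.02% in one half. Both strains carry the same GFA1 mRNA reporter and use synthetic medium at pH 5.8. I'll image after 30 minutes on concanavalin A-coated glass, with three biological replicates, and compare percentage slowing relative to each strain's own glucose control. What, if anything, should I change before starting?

The two strains share a reporter, medium, azide dose and imaging time, and each is compared with its own glucose control. At first sight you could go ahead, since normalisation ought to absorb differences in handling.

But trace what each culture experiences. The wild type is rinsed without sugar and meets azide in fresh medium. The deletion strain is never rinsed and meets azide in the medium it has been growing in. If you found a convincing difference that had nothing to do with HSP42, this is where I would look.

The rinse briefly withdraws glucose, which can rapidly disturb translation and cytoplasmic pH. Control cells should recover on refeeding, but cells given azide may recover differently. The medium probably matters even more. Growing yeast acidify weakly buffered synthetic medium, and azide enters mainly as hydrazoic acid, whose pKa is about 4.7. At pH 5.8 roughly seven percent is in that form, whereas at pH 5 it is about a third. The same nominal dose could therefore stress your unwashed cells considerably harder.

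Would the glucose controls correct for this? They would remove a shift in baseline mobility, but they contain no azide and cannot reveal a change in its potency. With glucose present, cells can still ferment, so the slowing may be particularly sensitive to that acid load.

The remaining features trouble me less. Concanavalin A and the reporter are common to both strains, and three biological replicates are a reasonable start for a substantial effect. Omitting the glucose-free condition is fine for a question about azide.

Make one change: put the deletion strain through the same sugar-free rinse, then resuspend it in fresh glucose medium with or without azide, alongside the wild type and using the same medium batch. I cannot say how large the handling effect would be, but I am confident it is worth removing.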